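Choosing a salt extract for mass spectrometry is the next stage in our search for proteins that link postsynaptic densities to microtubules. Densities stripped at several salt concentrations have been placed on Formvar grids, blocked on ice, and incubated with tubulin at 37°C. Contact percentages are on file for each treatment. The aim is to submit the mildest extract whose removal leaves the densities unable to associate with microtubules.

1. Postpone the choice. Cold-blocked film can trap microtubules during the warm incubation, so densities that have lost their linker may still appear positive, pointing you to the wrong extract.
2. Repeat the series with an added warm block. After cold blocking and rinsing, apply 10% goat serum with 1:100 protease inhibitor cocktail for 15 minutes at 37°C, and rinse before tubulin. This is the essential change, because warm buffer alone would not mask any newly exposed sites.
3. Verify it without sample, as the benefit has not been well quantified. Count microtubules in random fields after no blocking, cold blocking, and double blocking. The first proves assembly, and the third should show hardly any. If needed, lengthen the warm block and retest.
4. Run identically blocked latex beads matched in size to the stripped densities, since some chance contact persists.
5. Inspect tubulin-only and GTP-only sample controls, because lookalike particles and damaged densities distort counts.
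6. Submit the extract from the mildest treatment that lowers contacts to the bead level, provided untreated densities clearly exceed that level.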